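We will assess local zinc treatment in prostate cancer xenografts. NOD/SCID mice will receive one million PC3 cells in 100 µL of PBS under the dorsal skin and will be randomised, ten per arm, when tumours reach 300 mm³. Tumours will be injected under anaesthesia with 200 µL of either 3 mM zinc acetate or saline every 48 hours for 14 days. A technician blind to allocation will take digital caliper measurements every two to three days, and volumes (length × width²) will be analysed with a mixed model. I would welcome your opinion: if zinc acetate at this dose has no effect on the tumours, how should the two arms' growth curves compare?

Let's start with what calipers rely on: a discrete, superficial, roughly ellipsoidal lump whose outside dimensions track its bulk. Subcutaneous PC3 tumours fit that well. Length × width² omits the usual factor of about a half, so we overstate ellipsoid volume roughly twofold. That matters for reporting absolute size and defining enrolment, but it scales both arms equally.

Next we ask whether our injections disturb that lump. We are putting 200 µL into a nominal 300 mm³ tumour about seven times, so we should expect leakage, transient swelling and needle damage, alongside the stress of anaesthesia. These could noticeably change growth relative to an untouched tumour. To separate our curves, though, they must differ between arms, and the controls receive the same volume, punctures and anaesthesia on the same schedule.

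Could the zinc solution add bulk of its own? Each dose contains 0.6 µmol, or about 39 µg of zinc. Even if all seven doses precipitated as zinc phosphate and stayed put, we would have roughly half a milligram of solid, well under a cubic millimetre against hundreds. The salt also contributes only about 9 mOsm/L, so, made up in the same saline as the control, it gives little reason for extra fluid retention.

If zinc acetate has no effect on the tumours, we should therefore see the two curves rise together and overlap within sampling variation, with a treatment-by-time interaction near zero in the mixed model. Both may differ from the growth of uninjected tumours, but the comparison between them is fair as designed.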